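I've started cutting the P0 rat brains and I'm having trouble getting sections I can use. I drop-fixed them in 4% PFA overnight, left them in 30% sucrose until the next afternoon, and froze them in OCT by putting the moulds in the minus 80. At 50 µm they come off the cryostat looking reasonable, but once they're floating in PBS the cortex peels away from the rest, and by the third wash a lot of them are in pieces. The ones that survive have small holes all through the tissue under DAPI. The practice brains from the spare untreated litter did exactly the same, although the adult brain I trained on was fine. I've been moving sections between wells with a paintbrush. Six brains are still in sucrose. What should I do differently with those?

The holes are most likely ice crystal damage from slow freezing, possibly with incomplete cryoprotection. The peeling probably reflects that damage plus light fixation and brush handling. P0 brain is much wetter and softer than adult brain, and little holds the cortex to the rest at caudal levels.

For the remaining six, I would do the following:

- Leave them in fresh 30% sucrose at 4°C until they sink, then give them another day. Two to three days in total is reasonable.
- Blot off the sucrose and let them sit in OCT for 30 minutes before embedding in fresh OCT, so that tissue and block bond.
- Freeze the moulds in isopentane chilled with dry ice to about minus 40 to minus 50°C, removing them once the OCT is white. Powdered dry ice also works. Use the minus 80 only for storage, with the blocks wrapped.
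- Equilibrate for 30 minutes in the cryostat at about minus 20°C, then cut at 16 to 20 µm straight onto Superfrost Plus slides. The glass keeps the cortex in place.
- Dry the slides for an hour or two and stain them flat in a humid box with gentle washes.

Take one brain through first, and mount a few sections directly while floating their neighbours. Holes in the directly mounted ones mean that freezing or cryoprotection still needs work. If those are clean and only the floaters break, the problem is fixation or handling.

If you need 50 µm floating sections, return a brain to 4% PFA for another 24 hours at 4°C and sink it again, checking that your antibodies tolerate the extra fixation. Use mesh inserts or change solutions in the same well, with slow rocking. Should they still separate, embed in gelatin and postfix the block so that it holds the pieces together.

For future litters, perfuse with PFA before the overnight postfix, or drop-fix the dissected brains for 24 to 48 hours.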